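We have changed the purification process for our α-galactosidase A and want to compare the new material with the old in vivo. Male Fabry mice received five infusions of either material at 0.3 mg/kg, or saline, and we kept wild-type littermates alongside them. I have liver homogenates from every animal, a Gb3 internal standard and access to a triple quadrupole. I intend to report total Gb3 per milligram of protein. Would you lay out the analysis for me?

Total Gb3 is a suitable endpoint for your samples. It becomes misleading in Fabry mouse kidney, where species carrying extra ceramide hydroxyls persist through enzyme treatment and compress the differences between groups. There, you would compare materials on the non-hydroxylated species and report the others separately. Mouse liver lacks that resistant pool, so its total can fall almost completely and you can proceed as intended.

1. Measure protein in each homogenate. Add the same amount of internal standard to each aliquot before extraction, so that it accounts for losses during preparation.

2. Use pooled extracts from saline and treated livers to settle the transition list. Cover acyl chains from about C16 to C26, including unsaturated forms, and keep that list for every sample.

3. Randomize the injection order and include blanks, calibrators and repeated injections of a pooled sample. Check that saline samples lie within the linear range and do not carry over into treated samples, which may contain far less lipid.

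4. Quantify each species against the internal standard, divide by the protein in the aliquot, and sum the species to obtain one total per mouse.

5. Express each treatment as percent remaining, calculated as 100 × treated/saline, and plot the individual animals.

6. Take natural logarithms of the totals. Calculate the mean difference, new minus old, with its 95% confidence interval, then back-transform. A ratio below one favors the new material. If you want to claim equivalence, set acceptable limits beforehand and require the whole interval to fall inside them.

7. Compare both treated groups with the wild-type livers and your quantification limit.

Give that last step particular attention, because liver responds strongly to infused enzyme. If both materials reach baseline, you can conclude that both work at this dose, but you will need a lower dose to tell them apart.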